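A biochemist building a binding assay naturally assumes that the peptide of interest is the one to label. Yet a dye can render it insoluble, for reasons unknown, even when placed away from the binding motif. The way forward is to label a more tolerant peptide that occupies the same site.

A Toxoplasma geneticist similarly trusts a kinase bearing a fluorescent degradation tag. Probably because of its bulk, the fusion can depress gliding before degradation begins, hiding the kinase's role while other assays still respond. These cases need not share a mechanism, but in each, labelling damages the thing meant to be observed.

The following case comes from cell biology.

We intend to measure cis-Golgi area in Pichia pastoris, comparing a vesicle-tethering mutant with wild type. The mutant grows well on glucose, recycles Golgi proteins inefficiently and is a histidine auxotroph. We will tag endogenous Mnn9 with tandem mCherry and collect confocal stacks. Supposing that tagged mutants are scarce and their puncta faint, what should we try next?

Mnn9 is the obvious carrier, like the peptide, and like the kinase it may be partly disabled by its tag. In Saccharomyces ecm9Δ, another trafficking mutant that grows well, Mnn9 and Anp1 fusions can be unobtainable, probably because weakened mannosylation compounds the existing defect. Both enzymes are also depleted from its Golgi. If Pichia behaves similarly, scarce clones could carry suppressors, and faint puncta would understate cisternal area. A smaller tag, which helps the kinase, would not restore retention.

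Follow the biochemist and change carriers. Seek a Golgi protein outside the affected pathway, ideally one already tagged in this mutant. Yol107w fills that role in ecm9Δ, although any Pichia counterpart needs validating. Transform both strains alongside a tag-tolerant control locus; failure confined to Mnn9 in the mutant would support a genetic interaction. Then check that the replacement overlaps Mnn9 in wild type, and compare its total and punctate fluorescence between strains before measuring areas.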